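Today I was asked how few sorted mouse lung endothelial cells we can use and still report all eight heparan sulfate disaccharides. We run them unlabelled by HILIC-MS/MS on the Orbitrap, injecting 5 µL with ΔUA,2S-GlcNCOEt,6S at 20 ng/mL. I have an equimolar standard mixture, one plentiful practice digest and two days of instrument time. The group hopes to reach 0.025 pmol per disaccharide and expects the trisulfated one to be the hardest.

I should measure what the internal standard contributes by itself before I tune anything. Each injection carries about 0.17 pmol of it, seven times our target, and that stays fixed as cell numbers drop. ΔUA,2S-GlcNAc,6S is only one methylene group away from it. Background there could leave me needing around ten times more of that disaccharide than of the others, trisulfated included. The evidence is thin and the mechanism unsettled, so I need to test our own lot.

First I will run solvent and replicate spike-only blanks, extracting the transitions for all eight. These go ahead of strong standards so that carryover cannot confuse me. Next I will change the spike concentration. Any background that moves in step belongs to the spike.

If I find some, I will compare it with authentic disaccharide. The same retention and fragment ratios would suggest an impurity, which no Orbitrap resolution can remove. I would try less spike, another lot or another standard. If it follows the internal standard's retention, I would suspect co-isolation or in-source products and alter the isolation window, fragments or gradient.

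Then I will settle on the least spike that integrates precisely, at one final concentration for samples and calibrants. My response, R, is summed fragment area over internal standard area. I will fit R against amount, with several levels from 0.025 to 0.25 pmol, and look for a plateau or positive intercept before subtracting anything. Taking s as the standard deviation of R in spiked blanks, I get detection at 3.3s/slope and quantification at 10s/slope. Both need confirming with low replicates.

For later single-point runs, amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank). That is semi-quantitative and needs a calibrant well above background.

Finally I will dilute the practice digest, watching for any share that climbs. Anything I cannot tell from the spiked blank is not detected. If the blanks are clean, I will turn to sulfate loss, adducts, adsorption and suppression. A different lot, spike or instrument means checking again.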